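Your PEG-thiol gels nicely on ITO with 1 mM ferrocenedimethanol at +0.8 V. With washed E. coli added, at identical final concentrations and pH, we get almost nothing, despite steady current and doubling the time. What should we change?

Raise the ferrocenedimethanol to about 5 mM and return to your original deposition time. Most likely, the E. coli are reducing the oxidized mediator before it can crosslink the thiols. The recycled mediator keeps the current steady, and extra time barely helps if the cells consume the oxidant as fast as you make it. With E. coli present, expect little gel below roughly 2 mM, though the cutoff may differ in your formulation.

Try 1, 2.5 and 5 mM at your usual cell density, comparing thickness at equal charge, plus 1 mM with similarly sized inert beads in place of cells. Rescue by both changes would support this explanation. Dissolve the mediator fully before adding polymer, wash the cells in buffer without a carbon source, and mix them in just before depositing. If gelation is still marginal, rest them in that buffer for 30 to 60 minutes first to run down their reserves.

Less likely, damaged cells are leaking thiols that cap the PEG. Spin down your suspension and make a gel with the supernatant. If that fails too, use a fresh culture with gentler washes.

Rinse the gels promptly and check viability at the higher mediator concentration. If you must stay at 1 mM, you could test depositing far fewer cells and letting them grow in the gel. Don't count on it, since even a modest loading can prevent gelation at that concentration.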